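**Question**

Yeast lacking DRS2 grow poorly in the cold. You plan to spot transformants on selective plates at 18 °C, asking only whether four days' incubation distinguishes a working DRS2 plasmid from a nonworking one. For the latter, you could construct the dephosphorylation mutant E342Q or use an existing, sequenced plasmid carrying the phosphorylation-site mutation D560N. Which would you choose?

**Model answer**

A change directed at one function may take others with it, inflating the apparent importance of the first. Extracting brain lipids also swells the tissue, for example, so their contribution to MRI contrast is probably overestimated. Similarly, D560N both prevents catalysis and lowers expression of Drs2p and its partner Cdc50p, making the normally yielding E342Q the better control for purified ATPase assays.

That matters when protein must be recovered, or a defect attributed specifically to catalysis. This test requires neither. Whether the pump is merely dead or also scarce, the plasmid supplies no working Drs2p. I would use the existing D560N plasmid and spot it beside wild type as planned.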